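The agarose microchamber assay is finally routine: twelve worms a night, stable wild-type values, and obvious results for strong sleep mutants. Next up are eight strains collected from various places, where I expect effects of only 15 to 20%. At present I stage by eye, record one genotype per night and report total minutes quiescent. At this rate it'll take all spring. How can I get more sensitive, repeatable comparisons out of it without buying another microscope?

Stop recording one genotype per night. Differences between nights can be as large as your expected effect, and at present you can't separate them from genotype. I'd make these changes, in order.

1. Mix strains in every run. Load three test strains and a control, three worms each, rotating combinations and positions. Analyse with night as a blocking factor, and use Dunnett's correction for comparisons with a shared control.
2. Match the backgrounds. Different labs' N2 stocks can differ, so get each strain's parent where possible. Grow everything together, unstarved, for three generations. If these are mutants, start backcrossing while you screen, since background variants can create or hide a difference however many worms you record. Genotype all strains, including controls and crossing males, for fln-2(ot611), and select against it. It occurs in various stocks and may be what masks the stock ceh-17 strain's quiescence deficit, though it may not affect yours.
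3. Stage by time. Use a one to two hour egg lay, pick mid-L4s by vulval shape, and align each recording to lethargus onset, ideally when pumping stops. Exclude incomplete recordings by a rule set beforehand.
4. Split up total quiescence. Report lethargus duration and the fraction spent quiescent, since they can change in opposite directions. Check whether sleep bouts lengthen after longer motion bouts, as this can fail even with normal totals. Choose one primary measure in advance, keep bout statistics secondary, and fix the detection threshold.
5. Fit in more worms. Try closer chambers and lower magnification, first downsampling existing movies to see whether the scores hold. With a motorised stage, visit several fields, provided the frame interval stays the same and the movement doesn't wake them.

Use your existing wild-type data to set the sample size. If the standard deviation is 15% of the mean, you need about 17 worms per group to detect a 15% change with 80% power, or 10 for a 20% change. Allow roughly half as many again for eight comparisons.

Even at twelve worms a night, you can screen all eight strains at twelve animals each in eleven nights. Then confirm the best two or three with fresh animals and matched controls, treating borderline strains as unresolved. If your optics cover a much larger field, a WorMotel-style array is a good alternative for the screen, although you lose the ability to see pumping.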